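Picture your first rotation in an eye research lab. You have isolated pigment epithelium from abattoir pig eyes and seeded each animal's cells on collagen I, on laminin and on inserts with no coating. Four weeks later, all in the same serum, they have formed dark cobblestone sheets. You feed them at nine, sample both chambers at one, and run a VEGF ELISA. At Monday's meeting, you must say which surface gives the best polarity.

You know that RPE sends most of its VEGF basally, so you will be tempted to show bottom divided by top. But you collected for just four hours. In that window, well-polarized cells on a coating can give a ratio near or below one, and the uncoated insert can look best. Does the coating catch VEGF? Does apical clearance need longer? We do not yet know.

So ask where the cells have put a membrane protein. Fix the sheets, cut frozen cross-sections, and stain for bestrophin-1, which should be basolateral. On each side, add up the fluorescence and divide by the signal area. Now divide the basolateral figure by the apical figure. Above one, the cells face the right way.

Average that index across animals, and you have your ranking. If surfaces differ no more than pigs do, announce a tie and choose by resistance, morphology and culture success. Check your winner's junctions too. You may show VEGF, preferably collected over a day and corrected for volume, but never let it overrule the staining by itself.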